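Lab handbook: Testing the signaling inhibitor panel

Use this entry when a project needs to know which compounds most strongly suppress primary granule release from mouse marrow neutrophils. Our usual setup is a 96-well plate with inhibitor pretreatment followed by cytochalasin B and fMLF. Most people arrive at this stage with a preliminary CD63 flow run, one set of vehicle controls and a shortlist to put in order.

Base the final order on secreted myeloperoxidase (MPO). Steps 2 and 4 have the greatest effect on the answer.

1. **Run a stimulus pilot.** The MPO increase can be as small as twofold, so you need to know its variability before deciding on replication.

2. **Pair every condition, including vehicle, with its own unstimulated wells.** Keep cell counts and timing identical. Disturbing kinase signaling can reduce surface CD63 at rest, and a common baseline adds that reduction to the apparent inhibition.

3. **End the incubation on ice and spin the plate.** Store the supernatants with protease inhibitors at −80°C to protect the released proteins.

4. **Quantify MPO by ELISA.** Try a 1:30 to 1:50 dilution and confirm that readings fall within the standards. Flow cannot replace this step, because CD63 is not confined to primary granules. Complete suppression of MPO release can leave roughly half the CD63 signal with one target and very little with another.

5. **Stain the pellets without permeabilizing.** Include CD63, a neutrophil marker and a viability dye, and export both CD63 intensity and percent positive. Reject toxic conditions, because MPO from dead cells looks like secretion.

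6. **Score each assay within each experiment.** Define the response as stimulated minus matching unstimulated signal. Percent inhibition is 100 × (1 − compound response / vehicle response).

7. **Rank by average MPO inhibition from three or more independent experiments.** List CD63 in the next column, and give equal rank to compounds that noise cannot separate.

8. **Review the baselines.** Tabulate resting CD63 against vehicle, along with each condition's own fold increase. A low signal with an intact fold increase may indicate altered resting traffic. Where baselines shift, check total CD63 in permeabilized cells.

9. **Resolve conflicts in favor of cargo.** Confirm with elastase where possible. If you substitute a particulate stimulus, test uptake too, since blocking it can reduce release indirectly.

These precautions rest on sparse evidence from knockouts and infection, and short drug exposures may move baselines less. Never apply a fixed conversion between readouts. Rank release by CD63 alone only after showing that it follows MPO for your compounds and stimulus.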